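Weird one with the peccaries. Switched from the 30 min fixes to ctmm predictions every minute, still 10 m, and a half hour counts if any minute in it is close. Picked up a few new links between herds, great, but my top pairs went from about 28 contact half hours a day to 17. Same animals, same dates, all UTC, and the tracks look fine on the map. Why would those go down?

My best bet is that the predictions no longer pass through your original fixes. With location error turned on, ctmm smooths each animal separately, so two peccaries recorded 6 m apart can end up 12 m apart while both tracks look fine. Your top pairs have the most contacts to lose, while the extra minutes give other pairs new chances to cross.

If the original positions and matches were preserved, your "any minute" rule could only add contacts. So take one top pair, pull out the half hours they lost, and compare raw and predicted separations at the original fix times.

1. If the predicted separations are now over 10 m, it's smoothing. Check the error calibration and whether the two animals got very different movement models. Predicting from fits with error = FALSE should restore those contacts, though that is only a diagnostic.

2. If rows are missing or the times differ, it's alignment. Grids that start at each animal's first fix can be seconds apart even in UTC, and your old matching may have treated slightly staggered fixes as simultaneous. Pass one shared time vector to predict(), including the fix times.

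3. If the separations are still under 10 m, it's the counting. Look for any() without na.rm = TRUE, or especially min(), where one missing minute can wipe out a half hour. Also check the bin edges and whether filled gaps have entered the denominator.

For the analysis, I'd keep the proportion of simultaneous observed fixes within 10 m as the main measure, and repeat it at 15 and 20 m. Leaving two collars a known distance apart in typical cover for a couple of days will show which cutoff they can support.

Treat the new links between herds as unconfirmed, because paths interpolated across 30 minutes can cross without the animals meeting. Check whether the real fixes on either side put them near each other before reporting them.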